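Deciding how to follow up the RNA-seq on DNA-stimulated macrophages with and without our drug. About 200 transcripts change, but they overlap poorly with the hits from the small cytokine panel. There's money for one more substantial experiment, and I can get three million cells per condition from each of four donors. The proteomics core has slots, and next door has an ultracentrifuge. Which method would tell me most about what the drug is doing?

I'd use the proteomics slots for quantitative whole-cell proteomics, with matched supernatants if the budget stretches. Poor agreement between transcripts and cytokines could mean the drug acts on translation, turnover or secretion, and protein measurements would help you locate that. First check the panel's own genes in the RNA-seq, since a significance cutoff or different sampling times can create the mismatch. If interferon protein falls while its mRNA holds, check viability and run a cheap puromycin incorporation blot before booking. Normal CXCL10 secretion doesn't exclude a global translation shutdown, and proteomics can miss one because existing proteins dominate the signal.

Run unstimulated and DNA-stimulated cells, each with vehicle or drug, in all four donors. Those 16 samples suit DIA or one TMTpro set, and three million cells each is ample. Harvest a few hours after your RNA time point, wash well in PBS, and analyse with donor as a blocking factor.

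Lower protein despite unchanged RNA suggests reduced translation or increased degradation, whereas more inside and less outside suggests blocked secretion. Mass spectrometry often misses cytokines, so save lysate and supernatant for immunoassays. Secretome analysis also needs a few hours of serum-free collection, which you should pilot.

Phosphoproteomics at 30 minutes to 2 hours would be better if the 200 transcripts point clearly to one signalling pathway, though your material is tighter for that. Polysome profiling is the good use for the ultracentrifuge, but it needs gradient fractionation and often more cells, so I'd keep it for confirming a translation effect. If puromycin incorporation drops, spend the money there instead, with qPCR across fractions to see which transcripts are still translated. Vesicle isolation would yield too little to justify the money.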